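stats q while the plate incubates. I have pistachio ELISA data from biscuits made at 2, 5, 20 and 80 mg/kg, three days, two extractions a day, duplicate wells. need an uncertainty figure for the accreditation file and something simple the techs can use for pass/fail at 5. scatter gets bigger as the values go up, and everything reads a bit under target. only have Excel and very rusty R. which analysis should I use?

Use one-way ANOVA on natural logs, which handles the growing scatter and works in Excel. Average the duplicate wells, then calculate ln(result/target) for each extraction.

At each level, run Anova: Single Factor with days as the groups. The repeatability variance is MS within, and the between-day variance is (MS between minus MS within)/2, set to zero if negative. Add them and take the square root for intermediate precision, s. Average the variances across levels if they look similar, keeping 2 mg/kg separate if it's noisier.

Recovery is EXP of the mean log ratio. Plot it by level before pooling, because in baked food it can fall at trace levels even when replicates agree closely. If it's consistently low and similar across levels, correct with one factor; otherwise use the value at 5 for pass/fail and interpolate between the biscuit levels for other results. Combine s in quadrature with the standard error of that mean (calculated from the three day means) and the relative uncertainty of your biscuit targets to get u. For the file, report the corrected result divided and multiplied by EXP(2u), for roughly 95% coverage.

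Give the techs one cutoff on the uncorrected result, 5 × recovery × EXP(-1.645u), which limits false passes to about 5% at the specification. For example, 85% recovery and u of 0.15 give 3.3 mg/kg. Below that passes, and anything else is held for review. This assumes one extraction in duplicate wells.

Three days is thin, so call the estimate provisional and update it after about 20 runs of a baked 5 mg/kg control.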